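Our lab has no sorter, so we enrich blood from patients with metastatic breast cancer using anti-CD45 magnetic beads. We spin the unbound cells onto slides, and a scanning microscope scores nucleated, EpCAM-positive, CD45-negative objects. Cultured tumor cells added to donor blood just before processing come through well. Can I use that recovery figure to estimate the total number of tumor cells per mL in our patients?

Your counts arise from two successive selections against CD45, first at the magnet and then in the software. In patients, some tumor cells carry CD45, which they can take up from leukocyte vesicles within hours. The beads may remove them, and the scanner rejects any that remain. Freshly spiked cells start without CD45, so their recovery conceals this loss.

Prepare slides from a fresh aliquot without depletion. Stain for nuclei, EpCAM and CD45, with CD3, CD14, CD16, CD19, CD20 and CD56 together in another channel. Score lineage-negative, EpCAM-positive cells whatever their CD45 signal, noting that signal for each. Keep a separate gallery of lineage-positive, EpCAM-positive objects, since breast tumor cells can also carry CD3 or CD14. Inspect them for attached leukocytes and, ideally, pick cells for copy-number comparison with the patient's white cells. Genomic evidence for this group is still thin.

Add both lineage-negative subsets to the verified lineage-positive cells, then divide by blood volume. Process healthy blood alike for background. No fixed correction will repair your earlier counts, because the missing fraction differs between patients.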